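This guidance is for assigning the order and position of successive enzymatic N-hydroxylations from LC–MS data. The usual approach treats every singly hydroxylated species as an enzyme product, but the mixture can keep changing after the reaction stops. In quenched supernatants from a heme-dependent arginine oxygenase, expect to lose all the Nδ,Nω-dihydroxyarginine within a week at room temperature, while the combined signal for Nδ- and Nω-hydroxyarginine rises. A stored sample therefore understates double hydroxylation relative to single hydroxylation.

The dihydroxy product probably reverts to monohydroxy forms without enzyme. In this system, the Nδ isomer forms faster and is probably the true intermediate. The Nω isomer in fresh reactions probably comes from breakdown, although slower, direct Nω hydroxylation could also supply it. Growth over a week cannot separate these routes, since breakdown might matter only during long storage.

To check, analyze sealed replicate aliquots of quenched, protein-free supernatant immediately, after one assay duration (3 hours for a 3-hour assay) and after 1 week at room temperature, with an internal standard to correct for drift and evaporation. Measure each isomer separately; one way to distinguish these coeluting compounds is by MS/MS fragments matched to synthetic standards. Treat an isomer as a probable breakdown product if it grows fast enough, as the dihydroxy product falls, to explain its fresh level; otherwise, look for direct formation at early reaction times.

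If the mixture changes on standing, the first thing to try is analyzing every sample after a short, constant delay. A no-enzyme control cannot replace the aging check, because it contains no dihydroxy product to decay. Supplying each monohydroxy isomer as substrate shows which one the enzyme accepts, but not which it makes from arginine.

The instability is established for this one compound in quenched assay mixtures at room temperature. With related N-hydroxy products, other quenches, a different pH or cold storage, analyze promptly anyway, and run the check before redesigning an assay or discarding data.

Reading a monohydroxy species as a direct product is reasonable when it appears before any dihydroxy product forms, or when that product is stable throughout incubation and handling. Nitric oxide synthase, for example, hydroxylates Nω directly. By default, base the reaction scheme on promptly analyzed, isomer-resolved time courses, and leave a minor isomer's origin unassigned until you have checked whether breakdown can account for it.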